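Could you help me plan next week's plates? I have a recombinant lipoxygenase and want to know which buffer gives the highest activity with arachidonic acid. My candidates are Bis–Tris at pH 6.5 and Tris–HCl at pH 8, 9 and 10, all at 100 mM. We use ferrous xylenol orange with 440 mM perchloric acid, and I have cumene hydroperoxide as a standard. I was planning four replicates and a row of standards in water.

Replace the water row with four standard series, one in each reaction buffer. That much acid looks sufficient to make the buffer irrelevant, but you should expect around twofold more signal from Tris at pH 10 than at pH 8 with no extra product. Your layout could pick the wrong winner in all four replicates.

First, use the same bottles of 100 mM buffer to prepare 0, 10, 20, 40, 60 and 80 µM standards. Include a no-enzyme control for every condition.

Next, pipette 30 µL of each standard, control or timed sample into 150 µL of fresh reagent. Measure at 570 nm following 15 minutes at room temperature.

Then fit the straight portion of each series. Divide each sample-minus-control absorbance by its own buffer's slope, and rank the buffers by concentration formed per minute.

Finally, test a known amount of arachidonic hydroperoxide in all four, as these buffer effects are documented only for cumene hydroperoxide. Your product also tends to give less color, so multiply cumene equivalents by (cumene slope / product slope) for absolute rates.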